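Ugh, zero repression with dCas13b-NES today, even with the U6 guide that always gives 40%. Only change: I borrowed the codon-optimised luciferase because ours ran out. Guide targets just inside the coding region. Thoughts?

Your guide probably no longer matches the reporter. Codon optimisation keeps the protein the same but changes many bases, so a site inside the coding region can easily pick up enough mismatches to stop dCas13b binding.

Get the borrowed plasmid's sequence and align the reverse complement of your spacer against it. Several mismatches, especially in the middle of the spacer, would pretty much settle it. If the map is doubtful, send the plasmid for sequencing.

The easiest fix is to remake your original reporter, which also keeps your results comparable. Even an empty-looking tube usually has enough DNA to transform, so rinse it with 5 to 10 µl of water, put 2 µl into competent cells, and make a glycerol stock this time. If you'd rather keep the borrowed one, design two or three guides against its own sequence around the start codon. Repression by binding alone depends on position, so don't count on exactly 40% again.

If the site turns out to be intact, compare the promoter, 5′ UTR and raw luminescence. A much stronger reporter could outnumber the available dCas13b or saturate the reader, so try five- and twentyfold less, keeping total DNA constant. Run the recovered original alongside with a non-targeting control. If that fails too, look at the editor-side reagents, starting with the dCas13b and guide preps.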